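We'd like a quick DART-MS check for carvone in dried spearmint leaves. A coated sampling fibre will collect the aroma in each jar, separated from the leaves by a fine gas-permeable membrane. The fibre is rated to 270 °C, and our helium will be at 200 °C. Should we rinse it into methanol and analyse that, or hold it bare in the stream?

Overheating the coating is the common fear, but you're well below its rating.

Exposing anything bare after work with dried plants also raises the question of debris. A leaf in the jet can scorch and lose fragments to the inlet, contaminating later readings. That requires plant solids to reach the stream, however, and your membrane lets only vapour reach the fibre. There is no leaf on it to burn or blow away.

Rinsing would just add a step and dilute what you've collected. Hold the fibre directly in the helium, look for the ion expected from carvone at m/z 151.112, and condition the fibre between jars as you normally would.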